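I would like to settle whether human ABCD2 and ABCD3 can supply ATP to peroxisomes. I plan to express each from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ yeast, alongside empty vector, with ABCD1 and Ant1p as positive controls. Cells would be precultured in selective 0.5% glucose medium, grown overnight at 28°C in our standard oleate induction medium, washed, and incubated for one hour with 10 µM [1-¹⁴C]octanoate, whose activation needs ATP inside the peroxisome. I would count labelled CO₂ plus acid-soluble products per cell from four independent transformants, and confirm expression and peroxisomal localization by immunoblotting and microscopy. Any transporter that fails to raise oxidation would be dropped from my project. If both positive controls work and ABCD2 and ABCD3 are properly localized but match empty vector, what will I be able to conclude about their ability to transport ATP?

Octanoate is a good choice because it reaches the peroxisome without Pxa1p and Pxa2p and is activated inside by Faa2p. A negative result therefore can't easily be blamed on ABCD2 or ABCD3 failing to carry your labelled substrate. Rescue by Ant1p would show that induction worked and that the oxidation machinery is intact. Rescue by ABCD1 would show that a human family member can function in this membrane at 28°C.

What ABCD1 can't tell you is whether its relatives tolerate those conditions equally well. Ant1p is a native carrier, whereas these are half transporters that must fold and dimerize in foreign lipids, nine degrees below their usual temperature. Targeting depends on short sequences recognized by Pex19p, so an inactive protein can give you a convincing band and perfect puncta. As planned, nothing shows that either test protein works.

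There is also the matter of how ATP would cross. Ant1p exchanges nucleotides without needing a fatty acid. In an ABCD protein, ATP might have to share a route with acyl-CoA, so is anything in your cells likely to occupy that route? They will have spent the night making oleoyl-CoA, a good substrate for ABCD2 and ABCD3. Washing removes external oleate but leaves internal pools and stored lipid, so competition could continue through the assay. Ant1p carries no acyl-CoA and ABCD1 prefers longer chains, which means both controls could work while your two candidates are masked.

That is only a risk, but it makes a negative after oleate culture inconclusive, and I would drop neither protein on it. Make the deciding comparison after overnight growth on ethanol, leaving out oleate and Tween 80, which is an oleate ester. CTA1 is derepressed on ethanol, though induction will be weaker, so confirm that the candidates are expressed and that both positive controls still exceed empty vector in that medium. A gain would support ATP supply and settle the folding worry, while another negative would mean only that you detect no supply in yeast.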